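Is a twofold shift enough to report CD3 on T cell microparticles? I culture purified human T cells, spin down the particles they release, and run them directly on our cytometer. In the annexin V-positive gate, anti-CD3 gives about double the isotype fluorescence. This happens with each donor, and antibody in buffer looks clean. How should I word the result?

You cannot call it yet. Anti-CD3 can give a shift of that order on particles from cells that never make CD3. Your isotype may be less sticky, your buffer offers no particles to stick to, and nonspecific binding can repeat in every donor. No fixed ratio solves this.

Culture B cells and monocytes, check that they are CD3-negative, and isolate their microparticles beside the T cell particles under identical serum-free conditions. Stain matching amounts from one filtered, titrated anti-CD3 mix. Within each annexin V gate, take T cell particle fluorescence minus control particle fluorescence.

Write "CD3 detected" only if that value reliably exceeds the variation across control preparations. If everything doubles, write "no specific CD3 staining detected". Confirm a marginal result by immunogold electron microscopy. Triton lysis only tells you that the events are vesicles.

If you switch to latex beads, test the antibody on blocked, bare beads too, as reports on blocking conflict. Persistent background is a reason to try staining and washing before coupling. You need the B cell and monocyte particles either way.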